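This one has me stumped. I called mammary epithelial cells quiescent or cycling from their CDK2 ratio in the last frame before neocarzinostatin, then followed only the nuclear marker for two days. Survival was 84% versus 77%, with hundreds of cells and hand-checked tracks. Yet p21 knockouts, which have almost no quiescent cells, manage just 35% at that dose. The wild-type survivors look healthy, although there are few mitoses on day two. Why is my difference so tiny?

Most likely, your cycling cells arrest after the damage and gain similar protection. Neocarzinostatin induces p21, and the scarce mitoses fit. If 80% switch, a 50-point gap can appear as 10. The knockouts lose that response along with quiescence, so 35% doesn't measure the value of being quiescent beforehand.

- Keep imaging CDK2 after treatment, including in daughters, and compare three groups: already quiescent, switching off and still cycling. Cells must survive long enough to switch, so also classify living cells after most have switched and compare only later survival. Ignore CDK2 drops just before death.
- Healthy-looking survivors may be senescent, hiding a real difference. Follow them for 7 to 10 days and score repeated division.
- One frame can confuse early G1 with quiescence. Require low CDK2 for at least four hours after anaphase.

Start by staining wild-type survivors for p21, phospho-Rb and EdU at 24 hours. If tracking stays ambiguous, use a p21 degron to remove p21 only from treatment onward.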